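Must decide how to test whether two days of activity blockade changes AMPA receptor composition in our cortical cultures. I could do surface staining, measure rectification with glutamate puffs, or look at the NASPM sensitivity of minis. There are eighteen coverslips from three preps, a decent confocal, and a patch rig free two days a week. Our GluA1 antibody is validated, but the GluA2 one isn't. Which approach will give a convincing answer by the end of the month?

I would use the NASPM sensitivity of minis, because it tests synaptic receptors directly. Puffs also sample extrasynaptic receptors, and GluA1 staining alone cannot distinguish altered composition from simply having more receptors.

Give twelve coverslips to recording, two blocked and two control per prep. Aim for three coverslips per rig day, staggering treatment so that each gets 48 hours and sister cultures are recorded together. Hold at −70 mV in 0.5 µM TTX, 50 µM APV and 100 µM picrotoxin. Include 100 µM spermine in the pipette, since polyamine washout can enlarge currents through GluA2-lacking receptors and shift your baseline. This may not happen in every preparation, so check that amplitudes are stable from break-in. Record five minutes of baseline, apply 50 µM NASPM for ten minutes, then record five more in the drug.

Wash-in gives only one cell per coverslip, so six per group will reveal only a large effect. Collect baseline minis from one or two other cells first to strengthen the amplitude and decay comparisons. Analyse blind, show results by prep, and measure frequency too, since blocked events drop below detection. Faster baseline decay and greater NASPM sensitivity after blockade would make a good case for GluA2-lacking receptors.

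Use the remaining six coverslips for live surface GluA1 staining on days without the rig. If cells will not last twenty minutes, compare several cells before NASPM with several others in it on each coverslip.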